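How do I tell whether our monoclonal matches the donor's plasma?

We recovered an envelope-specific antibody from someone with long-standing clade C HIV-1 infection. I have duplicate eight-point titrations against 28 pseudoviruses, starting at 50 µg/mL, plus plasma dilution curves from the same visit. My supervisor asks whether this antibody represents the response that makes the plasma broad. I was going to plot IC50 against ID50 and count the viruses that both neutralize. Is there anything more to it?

Yes. Check where the curves level off before counting anything. Some antibodies leave much of each virus population infectious even at saturation. If yours tops out below 50% on most plasma-sensitive strains, IC50 will make it look narrow even when it has the right specificity. A higher starting concentration won't fix that.

1. Fit each curve as y = T/[1 + (m/c)^h], where y is percent inhibition, c is concentration, m is the midpoint and h is the slope. Let the plateau T float. If several plateaus are near or below 50%, use IC20 for every virus. If curves approach complete inhibition, keep IC50.

2. Compute IC20 = m × [20/(T − 20)]^(1/h). This is the concentration giving 20% inhibition on the absolute scale. Call a virus sensitive only if T exceeds 20 and inhibition reaches 20% by 50 µg/mL, reproducibly and with a dose response.

3. Validate the cutoff using the same viruses and concentrations. An irrelevant antibody should yield no IC20 values, and weakly neutralizing antibodies shouldn't turn broad. If control noise crosses the line, move the line above the scatter. Never adjust it to improve agreement with plasma.

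4. Compare sensitive viruses with plasma-positive ones, for example those with ID50 above 100. Calculate Spearman's correlation between IC20 and ID50, giving resistant viruses a tied, least potent rank. A shared specificity predicts overlap and a strong negative correlation.

5. Report maximum inhibition for each virus and breadth at IC20, IC50 and IC80. Poor IC50 coverage is no reason to reject the match.

6. Check that existing epitope-mutant pseudoviruses that resist the antibody also lose sensitivity to plasma.

The evidence for a 20% cutoff is thin, so your controls and mutants matter. Also, an antibody that never reaches 50% can't generate the plasma ID50 alone. Stronger members of its lineage may do so, but that remains a hypothesis until you isolate them. Breadth at IC20 doesn't demonstrate protection.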